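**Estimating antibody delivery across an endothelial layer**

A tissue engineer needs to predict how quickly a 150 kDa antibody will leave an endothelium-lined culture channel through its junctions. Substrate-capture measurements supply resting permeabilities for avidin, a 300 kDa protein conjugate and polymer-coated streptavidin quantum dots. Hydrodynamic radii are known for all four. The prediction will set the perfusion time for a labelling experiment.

Most people would fit permeability against radius for all three tracers and interpolate. However, such a curve applies only to species sharing a route. The dots apparently traverse cell bodies and can register around four times the permeability of albumin-sized avidin. Including them exaggerates junctional passage of large molecules and makes the planned perfusion too short.

Instead, overlay deposits on cell outlines, retain the tracers that mark junctions, and interpolate between those, normally the two proteins. Evidence for the dots' route is limited, so inspect the pattern in each new culture system.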